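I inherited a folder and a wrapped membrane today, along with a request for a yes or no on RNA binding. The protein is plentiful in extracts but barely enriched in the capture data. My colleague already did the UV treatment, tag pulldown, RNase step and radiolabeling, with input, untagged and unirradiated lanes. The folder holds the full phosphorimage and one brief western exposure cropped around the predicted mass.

That crop won't let me answer. Weak average binding could mean that a few copies bind well, and those copies might run somewhere else. There is little precedent, but I can check cheaply by reprobing the whole membrane and exposing longer.

I'll trace each radioactive band onto the tag image, keeping matches whose label needs UV and whose signals both vanish in the untagged lane. Each gets its own denominator: net radioactivity over that species' tag signal, measured below saturation. If a form is a fraction f of the pulldown, using total protein would make its labeling look 1/f times weaker. For its cellular share, I need the input.

What could fool me? A fragment could, particularly below the main band. Seeing it without UV wouldn't reassure me, since that sample was lysed too. I need a lysate time course with and without protease inhibitors before I describe any subpopulation.

I also can't turn a silent main band into a no, because the kinase may simply not reach its RNA. If the whole lane is blank, my answer is "unconfirmed."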